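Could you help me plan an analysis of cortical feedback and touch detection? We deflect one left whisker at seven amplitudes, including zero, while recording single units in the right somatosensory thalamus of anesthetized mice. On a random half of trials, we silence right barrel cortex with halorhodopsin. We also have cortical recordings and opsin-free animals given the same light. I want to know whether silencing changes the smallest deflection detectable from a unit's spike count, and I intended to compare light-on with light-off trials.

Your comparison is the right one. One-sided silencing needs extra care when an animal reports the stimulus, because it can push choices toward "no" contralaterally and "yes" ipsilaterally. Evidence for that differs among labs, so in a behavioral task you would check by silencing each side and both together. Your mice are anesthetized, and detection is computed from spikes. There is no choice to bias, so proceed as planned.

1. Use the cortical recordings to confirm suppression, especially at the strongest deflections.

2. Count thalamic spikes in one fixed window after stimulus onset.

3. At each amplitude, calculate the area under the ROC curve against zero-amplitude trials from the same light condition. This accounts for changes in spontaneous firing.

4. Fit those areas against amplitude, and read off threshold at a preset level, such as 0.75.

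5. Estimate the light-on minus light-off difference with units nested within mice, and check that opsin-free animals show no similar change.

Report the result as the effect of that cortex on thalamic detectability under anesthesia.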